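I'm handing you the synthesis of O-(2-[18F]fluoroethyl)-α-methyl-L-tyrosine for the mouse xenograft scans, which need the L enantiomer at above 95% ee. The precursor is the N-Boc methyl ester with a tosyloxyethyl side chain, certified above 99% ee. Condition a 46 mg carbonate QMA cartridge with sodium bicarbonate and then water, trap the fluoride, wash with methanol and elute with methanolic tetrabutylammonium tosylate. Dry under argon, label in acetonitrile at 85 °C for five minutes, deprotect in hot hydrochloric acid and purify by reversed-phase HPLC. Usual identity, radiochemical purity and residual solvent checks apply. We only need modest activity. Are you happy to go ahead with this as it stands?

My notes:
The specification is above 95% ee, yet nothing in the release checks can see it. The D enantiomer would give exactly the same reversed-phase peak as the L, so I need either a chiral measurement or a sound reason why none can form. Protected amino acid esters usually racemise during fluorination because base removes the alpha proton. Here that position carries a methyl group. The stereocentre is quaternary and cannot enolise, even through an oxazolone, and substitution happens at the far end of the side chain. Neither labelling nor hot acid offers a credible route to inversion, so the certified ee should carry through.

Next is whether the fluoride will come off the cartridge and react. Tosylate is a mild eluent, but the bed is small, and the methanol wash removes water beforehand. Bicarbonate conditioning leaves some weak base to accompany the fluoride and limit loss as HF during drying. Leftover methanol would slow the reaction, though it evaporates readily under argon. A primary tosylate in acetonitrile at 85 °C is an easy substrate, and I can afford an indifferent conversion when I am only supplying mice.

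The same methyl group that protects the stereocentre will hinder ester hydrolysis. Boc will come off quickly, so I could be left with some labelled amino ester. Could I mistake that for product? It lacks the free carboxyl group and should be retained appreciably longer, so purification and comparison with the reference would expose it. That would cost activity without putting the wrong tracer into an animal.

Excess precursor will give cold hydroxyethyl and perhaps chloroethyl analogues in hydrochloric acid. These should fall on either side of the fluoroethyl compound, and traces are unlikely to compete meaningfully at a transporter already bathed in plasma amino acids. Methanol and acetonitrile fall under the existing solvent check.

I'm happy to run it unchanged, without adding chiral HPLC. I'm very sure of the stereochemistry and reasonably sure of getting enough activity.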